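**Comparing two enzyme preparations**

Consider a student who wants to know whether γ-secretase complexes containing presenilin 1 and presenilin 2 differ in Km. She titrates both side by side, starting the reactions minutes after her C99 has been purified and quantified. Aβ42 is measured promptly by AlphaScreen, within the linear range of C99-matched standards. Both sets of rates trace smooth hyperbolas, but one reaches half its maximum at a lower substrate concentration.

Such data arise when antibodies on donor and acceptor beads bind the cleavage product, generating light that tracks its concentration. With freezer-stored C99, particularly after a week, apparent aggregation can add signal at low substrate and make Km unreliable. Here the substrate was only minutes old, so storage cannot explain the difference.

The standard analysis therefore applies. Fit each data set to v = Vmax[S]/(Km + [S]), test separate Km values against a shared one, and report the apparent Km for Aβ42 for each complex with its uncertainty.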